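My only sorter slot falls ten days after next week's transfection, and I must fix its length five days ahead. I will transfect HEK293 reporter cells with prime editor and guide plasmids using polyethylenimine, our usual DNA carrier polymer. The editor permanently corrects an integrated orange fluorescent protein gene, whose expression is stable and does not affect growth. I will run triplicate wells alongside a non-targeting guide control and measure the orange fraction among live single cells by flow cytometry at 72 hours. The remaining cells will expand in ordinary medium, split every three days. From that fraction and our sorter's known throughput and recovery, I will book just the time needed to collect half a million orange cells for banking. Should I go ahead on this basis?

The booking assumes that the orange fraction on day three will still hold on day ten. The correction is inherited and the orange protein is harmless, so edited cells will stay orange. Their share of the culture, however, holds only if they multiply as fast as their neighbours.

Polyethylenimine is toxic as well as being a carrier, damaging membranes and mitochondria. Stressed cells can autofluoresce, but the non-targeting control and live gate should deal with that. More troubling is that the cells taking up the most complexes are both the likeliest to be edited and the most heavily dosed with polymer. They also bear the burden of foreign DNA and a large editor protein. They can pass as live at 72 hours and then stall or die, while lightly transfected, unedited cells keep dividing. Triplicates would all share this bias, and the control has no edited population in which to reveal it.

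With roughly daily doubling, we have about seven generations between measurement and sorting. If edited cells lose just one doubling, an illustrative 20% becomes 10 parts against 80, or 11%. Losing two gives about 6%. A slot sized for half a million cells would then yield about 280,000 or 150,000. Splitting does not restore the balance, because it removes both populations proportionally and keeps the faster one growing.

Leftover plasmid works in the other direction, since editing and orange protein maturation can continue beyond 72 hours. That could offset some loss, but it fades as plasmid is diluted, and it occurs mostly in the same burdened cells, so we cannot rely on it.

We should not book the bare minimum from the 72-hour reading. I think a falling orange fraction is a likely risk, though its size is uncertain. Let us measure again on day five, just before committing, and project any decline forward to day ten, then book about twice the time that this projection requires, since there is no second slot.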